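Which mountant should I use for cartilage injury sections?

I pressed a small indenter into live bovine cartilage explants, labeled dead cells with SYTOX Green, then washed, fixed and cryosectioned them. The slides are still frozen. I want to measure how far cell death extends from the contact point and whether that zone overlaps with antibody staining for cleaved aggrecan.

Best answer: Most people would stain, mount in antifade and image both signals. However, wetting can spread SYTOX Green to all nuclei, even after fixation, making the dead zone look too large. Use no mountant for your first image. Thaw the slides sealed with desiccant, air-dry them away from light, and photograph the green signal and tissue outline dry. Then immunostain, align by tissue edges, and take the death boundary only from the dry photograph. This behavior is known qualitatively from tumor tissue, so compare a spare cartilage section dry and wet.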